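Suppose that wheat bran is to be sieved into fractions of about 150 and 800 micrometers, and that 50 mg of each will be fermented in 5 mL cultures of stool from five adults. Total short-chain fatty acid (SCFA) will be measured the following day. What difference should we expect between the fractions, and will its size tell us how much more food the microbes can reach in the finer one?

Expect more SCFA from the fine bran, probably at least partly because its nutrients are more accessible. To see what the gap measures, consider how it arises.

Each yield depends on the food that microbes can reach and on the surroundings in which they ferment it. Changing size can alter both. For ideal spheres of total mass m, density ρ and diameter d, the surface area is 6m/(ρd), so our fine fraction would put roughly five times as much surface into the tube. The gap measures access alone only if particles have no other size-dependent effect.

That condition can fail. In human stool communities cultured for 24 hours in minimal medium with 5% glucose, non-nutritive glass beads raise SCFA modestly, and finer beads raise it further. Laboratories differ in what they find, so it must be checked locally. The design follows in four steps.

1. We must vary size without varying food. Use washed, autoclaved beads of about 150 and 800 micrometers, plus bead-free cultures, from the same five donors.
2. Surface depends on mass and density, and smooth glass can offer much less than bran. Test each size at both 50 mg and 1.25 g per 5 mL.
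3. Beads supply no carbon, so give bead and bead-free cultures the same amount. Start with 5% glucose in Bacteroides minimal medium, then use the working medium with enough glucose to approach the bran's yield.
4. Donors vary, so compare within each, measuring SCFA and pH after 24 hours of anaerobic growth at 37°C.

No rise, with close replicates, means that glass contributes little in those conditions. A rise confined to the high load leaves the matter open. An advantage of fine over coarse beads at equal mass means that access may not account for the entire bran gap. Should SCFA rise, test bead-soaked medium without the beads, where an equal rise points to leaching.

Since glass cultures differ from bran cultures in surface and carbon supply, subtraction cannot isolate access. Report the two contrasts side by side.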